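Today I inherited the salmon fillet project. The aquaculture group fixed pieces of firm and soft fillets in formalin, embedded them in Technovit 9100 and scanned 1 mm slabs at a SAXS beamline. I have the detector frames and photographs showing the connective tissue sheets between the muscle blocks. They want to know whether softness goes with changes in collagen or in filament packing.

Mechanical strength does not predict which peaks survive this resin. Collagen's can disappear completely, while the muscle pair persists, broadened, at around 1.4 times native q. I therefore cannot take missing collagen peaks as an explanation for softness.

I will request scans of untreated fillet and of a piece withdrawn just before embedding. The evidence is sparse and comes from cattle, so I need that check for fish.

Native windows would miss the muscle signal. I will divide my reference positions by 0.7, using 0.25 and 0.43 nm⁻¹ provisionally, and tune them on equatorial sums. Each pixel then gets two loosely bounded Gaussians plus background. I will accept the pair if it lies across the fibres with positions in a ratio near √3, and label d = 2π/q as a processed spacing.

The photographs will locate the sheets. I will fit collagen there only if meridional sums show orders at 2πn/D, for D around 64–67 nm. Failing that, the collagen question needs new pieces kept in formalin alone.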